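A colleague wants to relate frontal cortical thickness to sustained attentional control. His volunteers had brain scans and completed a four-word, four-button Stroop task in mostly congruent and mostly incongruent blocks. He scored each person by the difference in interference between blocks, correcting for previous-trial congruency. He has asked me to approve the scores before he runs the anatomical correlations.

These scores may measure memory for responses. A word retrieves its last response even from several trials back, which can create the whole block difference despite his correction.

Before excluding anything, he should find each word's latest occurrence within person and block, and code whether that response is required again (±0.5). Findings vary between labs, so he should check the multilevel congruency-by-block estimate with and without this predictor. If it vanishes, retrieval suffices and the control label is unsupported. Any remainder could still reflect contingency learning.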